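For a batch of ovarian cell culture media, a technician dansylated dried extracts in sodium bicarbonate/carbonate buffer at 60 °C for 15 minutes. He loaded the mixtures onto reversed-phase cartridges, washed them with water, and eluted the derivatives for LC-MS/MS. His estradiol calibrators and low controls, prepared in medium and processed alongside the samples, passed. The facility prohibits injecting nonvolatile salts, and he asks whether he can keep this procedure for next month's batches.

The choice of a replacement base becomes important when the reaction mixture goes straight into the instrument and carbonate has to be omitted. In that situation, substituting DMAP tends to forfeit around a third of the dansyl product, and more with pyridine-3-sulfonyl chloride. Quinuclidine in acetonitrile would then be the base to try first.

Here the mixtures pass through a cartridge and are washed with water before elution. The hydrophobic derivative stays on the sorbent while the sodium salts wash away, so the injected solution already meets the facility's rule. The reaction itself takes place in carbonate buffer, which is the benchmark that an organic base would have to match. There is no reason to expect more product from quinuclidine, and his passing low controls show that enough derivative survives the cleanup.

He can keep the procedure unchanged. He should continue taking blanks, calibrators and controls through the same reaction and cartridge wash as the samples, and accept each batch by his normal criteria.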